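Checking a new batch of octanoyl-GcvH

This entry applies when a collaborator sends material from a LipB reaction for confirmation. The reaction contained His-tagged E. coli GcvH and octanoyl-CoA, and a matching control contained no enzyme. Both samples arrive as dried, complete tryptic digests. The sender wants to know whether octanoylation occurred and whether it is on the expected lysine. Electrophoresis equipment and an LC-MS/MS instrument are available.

The samples have been digested, so they contain no intact GcvH. With the whole protein, it would be wrong to dismiss a gel because the group weighs only 126 Da: this small acidic protein runs visibly faster on 12% SDS-PAGE after octanoylation. That behavior belongs to the intact protein, and routine peptide mapping is the right choice here.

1. Dissolve and desalt both digests, because salts suppress ionization.
2. Run the control first by C18 LC-MS/MS, followed by the reaction, so that product carryover cannot contaminate the control.
3. Search with a variable lysine modification of +126.104 Da, which is the mass added by octanoylation.
4. Allow missed cleavages, because trypsin generally does not cut after an acylated lysine.
5. Inspect the fragment ions on either side of the expected lysine, since precursor mass alone does not locate the group.
6. Compare with the control to establish that the modification depends on LipB. Report its presence and position, but do not equate raw intensity ratios with occupancy, because different peptides ionize differently.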